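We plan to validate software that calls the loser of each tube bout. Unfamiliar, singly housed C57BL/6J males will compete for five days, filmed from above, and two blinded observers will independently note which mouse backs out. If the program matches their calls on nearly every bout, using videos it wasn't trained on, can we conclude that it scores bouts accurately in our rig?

These animals meet only during testing, and such short contact may not build a lasting order. Tube winners among strangers can keep changing for a week, probably for want of territorial interaction. Results differ among labs, so anyone assigning ranks should check their stability.

That only misleads, though, when a win is taken as evidence of enduring status. You are comparing two readings of the same event. If a mouse retreats on Monday and wins on Tuesday, each video still has a correct answer.

So yes, your conclusion would stand. Run the bouts as planned, and report agreement between program and observers alongside agreement between the observers themselves.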